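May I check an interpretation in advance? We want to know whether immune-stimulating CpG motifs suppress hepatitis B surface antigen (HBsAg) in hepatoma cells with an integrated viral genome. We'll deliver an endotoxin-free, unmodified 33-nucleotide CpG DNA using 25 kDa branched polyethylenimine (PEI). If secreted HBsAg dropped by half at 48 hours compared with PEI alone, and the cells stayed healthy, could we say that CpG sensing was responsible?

Most reviewers would ask about endotoxin in the DNA, but your preparation excludes that. What remains is that your claim concerns one small feature of a molecule, while your control removes the whole molecule. Anything that similar material would do then gets assigned to that feature. Protein chemists face this when a small shift in melting temperature suggests that a drug has a specific binding site. A plain detergent can reproduce the shift, probably by sticking weakly to hydrophobic patches.

For you, the similar material is any short DNA bound to PEI, and overlooking it could send you after an immune pathway that was never engaged. Unmodified DNA of 30-40 nucleotides in branched PEI lowers secreted HBsAg by about half without needing a particular sequence. The cells remain viable, and e antigen and viral RNA barely move. PEI alone is inactive, as are naked oligonucleotide and PEI with plasmid. Your supposed result would therefore not establish CpG sensing.

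Make a CpG-free version of the 33-mer, keeping its strandedness, backbone, dose and PEI-to-DNA mass ratio the same. Titrate the two complexes side by side, and treat only additional suppression as a candidate motif effect. Measure viral RNA and e antigen as well, then repeat with another carrier, checking uptake with a fluorescent oligonucleotide. If both sequences lower only HBsAg, and only with PEI, attribute the drop to the complex.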